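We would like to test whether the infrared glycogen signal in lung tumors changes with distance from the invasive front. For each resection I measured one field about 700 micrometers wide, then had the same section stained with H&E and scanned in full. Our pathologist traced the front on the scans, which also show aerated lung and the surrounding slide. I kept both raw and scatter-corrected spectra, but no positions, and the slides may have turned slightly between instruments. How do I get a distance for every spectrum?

Your distances will only be as good as the placement of each field. Clustering both images and maximizing mutual information (MI) is unreliable here, because MI counts a tissue cluster lying on glass as agreement. Windows mixing tissue with airspace or slide margin can outscore the true site, even with background as its own class. You need to identify background and penalize its pairing with tissue.

1. Give background the label 0 in both images. Threshold the integrated absorbance of your raw spectra, since correction normalizes empty pixels until they appear to absorb. For H&E, estimate the glass color, subtract it in optical density space, and mark the near-white pixels.

2. Resample to one pixel size and cluster the foreground by k-means, initially with eight infrared and ten stain clusters.

3. For each placement, tabulate joint label frequencies and calculate MI, including label 0. Record b, the fraction of pixels that are background in both images, and m, the fraction that are background in exactly one.

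4. Maximize restricted mutual information, RMI = MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. Use the same logarithm base throughout, and take the last term as zero when b = 0. This discourages background mismatches without dictating which tissue clusters correspond.

5. Include rotation. If that makes the search too slow, score a coarse grid and keep halving its spacing around the best candidates, leaving the images unchanged. Choose each starting spacing from the peak width you get by registering the field against itself.

6. Check that vessels and alveolar walls overlap, that m is small, and that the location holds for α from 0.2 to 0.4 and for other cluster counts. If you cannot identify a field's spectral background, the penalty merely discourages landing on glass, so examine any field with airspaces closely.

Then transform each spectrum's coordinates into the scan and measure its shortest distance to the traced front.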